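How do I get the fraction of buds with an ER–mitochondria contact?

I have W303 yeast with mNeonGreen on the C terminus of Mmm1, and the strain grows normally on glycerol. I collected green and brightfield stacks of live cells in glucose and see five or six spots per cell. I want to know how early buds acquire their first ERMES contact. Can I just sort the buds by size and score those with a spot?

Best answer: That gives you the fraction of buds with an Mmm1 focus. In roughly a quarter of cells, C-terminally tagged Mmm1 also forms spots away from mitochondria, with no detectable ERMES partners. Since Mmm1 is anchored in the ER, a bud could score positive before any mitochondrion arrives. Healthy glycerol growth and a normal average would not warn you.

I would repeat the imaging with Mdm34 or Mdm12, tagged C-terminally at its own locus, plus a mitochondrial matrix marker. Cover mother and bud in 0.2–0.3 µm steps. Score a bud as positive only when individual slices show a spot overlapping or bordering a mitochondrion. Bordering counts because ERMES sits on the surface.

If you keep your strain, add the matrix marker and apply that test to every spot, preferably with a second subunit as confirmation. Report the fraction of spots rejected and the fraction of cells containing them. The evidence for the one-quarter figure is limited, so your own frequency matters. Don't try to rescue the old stacks with a brightness threshold, which has not been shown to identify real contacts.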